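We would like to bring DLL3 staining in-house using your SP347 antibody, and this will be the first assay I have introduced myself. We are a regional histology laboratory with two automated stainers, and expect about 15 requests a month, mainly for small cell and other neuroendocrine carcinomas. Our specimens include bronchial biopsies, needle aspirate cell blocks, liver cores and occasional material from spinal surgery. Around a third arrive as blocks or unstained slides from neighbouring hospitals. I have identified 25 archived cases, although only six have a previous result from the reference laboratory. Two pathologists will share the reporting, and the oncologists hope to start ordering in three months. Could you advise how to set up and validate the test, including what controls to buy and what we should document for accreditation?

Run SP347 on Roche's recommended BenchMark protocol, checking its local regulatory status. Other platforms need full optimisation.

Expand to 20 positives and 20 negatives, including weak expressors, and aim for at least 90% concordance. Six reference results are too few, so send the rest away now. Check reproducibility across three runs, both stainers and both pathologists, using agreed scoring criteria.

Buy positive and negative cell line controls, and add weakly positive tumour on each slide.

Validate cell blocks and decalcified spinal material separately, ideally with ten positives and ten negatives each, and put control material through each process. Until then, refer them. Methanol fixation can weaken staining, while prolonged formic/hydrochloric acid can both weaken it and create false membranous staining. Report membranous-only staining after such acid as indeterminate and request undecalcified tumour. Ask neighbours for blocks or fresh sections, with fixative, decalcifier composition and exposure times.

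Document acceptance criteria, results, procedures, training, lot checks, external quality assessment and sign-off. Three months is realistic.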